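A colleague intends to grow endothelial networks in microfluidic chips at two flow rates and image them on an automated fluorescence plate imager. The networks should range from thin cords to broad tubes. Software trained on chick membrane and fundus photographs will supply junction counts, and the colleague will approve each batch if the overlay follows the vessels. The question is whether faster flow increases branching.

A good overlay is too weak a test. In mouse skinfold chambers, a similarly trained tool gives nearly correct overlays with up to about ten times the manual branch count, likely from meshing thick vessels and duplicating junctions. Chips therefore deserve a check. Look for false junctions in the broadest tubes first. Have one person trace, skeletonize and count matching regions under a fixed rule at both flow rates, including the densest networks. Base the comparison on hand counts unless the software stays close to them in both groups.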